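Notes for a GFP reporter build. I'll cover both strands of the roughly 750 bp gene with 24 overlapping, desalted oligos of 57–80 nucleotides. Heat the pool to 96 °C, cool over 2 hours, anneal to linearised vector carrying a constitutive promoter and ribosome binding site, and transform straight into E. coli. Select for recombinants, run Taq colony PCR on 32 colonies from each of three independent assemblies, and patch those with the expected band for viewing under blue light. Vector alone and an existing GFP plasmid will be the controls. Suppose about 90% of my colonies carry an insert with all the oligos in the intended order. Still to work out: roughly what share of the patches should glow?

Correct oligo order does not guarantee a correct sequence. Desalted oligos of this length contain single-base deletions and substitutions, and long overlaps tolerate these during slow annealing. A clone missing one base gives the expected PCR band but usually makes no functional GFP. Taq errors are irrelevant because the PCR product is never cloned.

For nine in ten patches to glow, inactivating errors would have to be rarer than about one per 7,000 bases. Ordinary synthesis gives very roughly one error per 200 to 1,000 bases. Each plasmid lineage inherits about 750 synthetic positions, and host mismatch repair cannot reliably tell which synthetic strand is right. At one error per 400 bases, that means about 1.9 errors per gene. If roughly 60% are frameshifts or damaging substitutions, the fraction escaping inactivation is exp(−1.1), or about a third.

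Expect roughly a third of the patches to glow, with about 10% to 65% plausible depending on oligo quality. The 90% figure predicts how many colonies pass PCR, while sequence errors determine how many of those fluoresce. Restreak and sequence several bright clones, since even these may carry mutations or mixed plasmids. PAGE-purified oligos should improve the yield.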